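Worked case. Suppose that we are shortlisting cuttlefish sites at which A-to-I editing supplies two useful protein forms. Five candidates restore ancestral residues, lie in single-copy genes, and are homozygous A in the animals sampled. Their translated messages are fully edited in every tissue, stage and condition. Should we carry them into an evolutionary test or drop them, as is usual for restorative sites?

Misread genomic variation is excluded by the single-copy, homozygous genotypes. Dropping these sites does resemble judging present value by pedigree, which fails when rival explanations predict the same pedigree. At partially edited sites, both compensation and useful diversity favour a once-tolerated G. There, one bounds the number that would prefer G if editability had no value, and tests for the implied substitutions. Because coleoid findings conflict, one also checks species sampling and the ancestral editing rule.

For protein diversity to be a rival explanation, however, two forms must be made. These five sites yield only the edited form, always and everywhere. Whatever maintains their editing, it cannot be the benefit of producing both proteins, and no substitution test is needed to establish that. Drop the five from this shortlist.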